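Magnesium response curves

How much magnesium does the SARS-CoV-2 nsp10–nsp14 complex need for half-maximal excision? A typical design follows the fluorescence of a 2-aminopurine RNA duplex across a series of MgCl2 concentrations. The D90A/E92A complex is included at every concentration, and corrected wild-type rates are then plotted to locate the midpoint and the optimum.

Both values depend on what is subtracted. At least one preparation of this mutant produces a delayed, slow rise when nsp10 is present, though other laboratories find it silent by FRET or electrophoresis. Any such activity might itself vary with magnesium, so subtracting it could distort the curve.

At each concentration, calculate:

corrected rate = sample slope − slope without enzyme.

Apply this to both complexes. Also assay separately purified nsp10 and mutant individually, at the concentrations used in the mixture, and record well beyond the wild-type plateau. A lone subunit that roughly matches the mutant mixture should be repurified for suspected RNase. A rise requiring both is nsp10-dependent activity, but traces of wild type would behave identically. Attribute it to the mutant only after repeating with fresh protein from equipment never exposed to wild type.

Make these comparisons throughout the series, because a flat trace at one magnesium concentration does not settle the others. Take the midpoint and optimum from the blank-corrected wild-type rates, and plot the mutant as a separate curve.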